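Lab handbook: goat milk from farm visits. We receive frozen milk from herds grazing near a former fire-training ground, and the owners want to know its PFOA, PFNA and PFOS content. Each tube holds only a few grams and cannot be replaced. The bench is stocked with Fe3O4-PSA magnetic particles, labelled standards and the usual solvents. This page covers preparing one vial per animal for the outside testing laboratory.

**Never discard the acetone.** Cartridge habits suggest washing with solvent and collecting ammoniated methanol, but acetone alone strips these particles, probably leaving little for the base.

1. First measure every fraction from blanks and spiked control milk, since supporting evidence is limited. Add labelled standards after elution here to expose losses. Percentage recovery is 100 × (found − unspiked)/added, allowing for the aliquot.
2. For real samples, combine 2 g of milk with labelled standards, 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
3. Centrifuge, hold the supernatant at −20 °C for an hour, and filter. Defatting later with solvent would also remove PFAS.
4. Dilute 1 mL twentyfold with water and adjust to pH 6, which keeps the coating positively charged.
5. Vortex with 20 mg of particles for ten minutes, then separate magnetically. Exceeding either figure can reduce recovery.
6. Sonicate in 2 mL of acetone for 30 seconds and keep the liquid, because it carries the analytes.
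7. Evaporate almost dry under nitrogen and redissolve in 200 µL of methanol. Ship in polypropylene without PTFE liners to avoid contamination.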